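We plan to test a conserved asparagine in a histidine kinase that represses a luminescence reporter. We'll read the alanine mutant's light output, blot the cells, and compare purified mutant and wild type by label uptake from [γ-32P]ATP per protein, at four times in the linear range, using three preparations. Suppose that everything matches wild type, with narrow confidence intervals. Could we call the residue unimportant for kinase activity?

A verdict of "no effect" makes me ask whether the measurement had room to move. When an output tops out before the activity driving it does, substantial damage goes unrecorded. Reporters like yours can stay completely repressed by a mutant retaining little kinase activity, and a normal blot won't expose that.

Such concealment needs a plateau between the activity and the number you record. Your labelling measurement has none. It follows autophosphorylation itself while product is still accumulating linearly, so half the rate would give half the slope.

So yes, you could. Divide the mutant slope by the wild-type slope, give the ratio with its interval beside the reporter data, and state that the asparagine is unimportant for autophosphorylation and reporter control under these conditions. That claim needs no further experiment.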